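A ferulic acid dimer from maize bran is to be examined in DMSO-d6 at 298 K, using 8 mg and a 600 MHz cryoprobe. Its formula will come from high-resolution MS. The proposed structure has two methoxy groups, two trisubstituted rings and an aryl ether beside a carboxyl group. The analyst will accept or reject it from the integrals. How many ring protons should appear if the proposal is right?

Sensitivity is the usual concern, but 8 mg is ample on this instrument. The weaker point is that atoms will be counted by their signals, which assumes that every atom gives a visible one. A nucleus that changes surroundings at a rate comparable to the frequency difference between them can give a line too broad to see, while others stay sharp.

Such exchange is a plausible, untested reason why salvianolic-type acids can lose aromatic and oxymethine signals in DMSO-d6. The maize dimer shares their ether beside a carboxyl group, which justifies suspicion, although it may behave differently. The answer is therefore six at most. If five appeared, the analyst could call one ring tetrasubstituted and reject a correct proposal.

The first count should be treated as a lower bound, as it must be for the salvianolic acids. Subtract the observed C–H protons and the exchangeable protons from the hydrogens in the formula. If any are left over, add a few microlitres of D2O to the same tube and integrate again. Hydroxyl signals will vanish, but the purpose is to look for C–H signals that emerge, even as broad singlets. If signals are still missing, record HSQC and HMBC warm, starting near 328 K, and only then decide how each ring is substituted.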